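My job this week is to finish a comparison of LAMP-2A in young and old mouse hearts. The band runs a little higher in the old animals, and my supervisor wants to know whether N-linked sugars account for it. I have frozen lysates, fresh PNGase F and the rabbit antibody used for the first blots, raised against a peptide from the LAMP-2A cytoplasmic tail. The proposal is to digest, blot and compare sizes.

Will the antibody still bind afterward? That would worry me with the rat clone GL2A7, which can leave a blank lane after PNGase F. Findings on that are limited and conflicting, so anyone using it should check a trial digest. My antibody, however, recognizes the cytoplasmic tail, which has no N-glycans for the enzyme to remove. The proposal can go ahead as written.

I'll denature each lysate, incubate matched portions with and without enzyme, and run them side by side. Counting 0.11 kDa for each residue of the mature protein, with some allowance for O-glycans, I expect the broad band to tighten at about 40-50 kDa. My routine digestion control will be LAMP-1, detected with C54H11 on a duplicate blot.

If the young and old bands line up after treatment while their mocks still differ, I'll report a difference in N-glycosylation. If they stay apart despite complete digestion, something else contributes. Either conclusion will apply to LAMP-2A, the isoform this antibody sees. I'll start the digests tomorrow.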